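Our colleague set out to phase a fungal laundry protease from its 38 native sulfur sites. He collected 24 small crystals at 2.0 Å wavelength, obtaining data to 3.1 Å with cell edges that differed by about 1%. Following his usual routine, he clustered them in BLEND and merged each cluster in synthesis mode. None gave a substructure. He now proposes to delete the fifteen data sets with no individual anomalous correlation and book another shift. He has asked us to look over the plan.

We recommend keeping all 24 data sets and merging them afresh with phenix.scale_and_merge, starting from unmerged files with Friedel mates separate. BLEND's synthesis mode calls AIMLESS, so every one of his attempts relied on the same scaling. Small residual errors from that step can swamp a sulfur signal of about 1%. Scaling locally and weighting for anomalous differences may recover most of a substructure that was previously invisible.

The proposed deletions are unjustified, because a single crystal often shows zero or slightly negative correlation while still contributing to the total. His clusters remain useful, but he should merge them in Phenix too and compare them with the complete set using phenix.anomalous_signal and SHELXC. Only a clearly better subset or true non-isomorphism warrants exclusions. Support for this approach comes from one protein, which makes that check worthwhile.

The extra shift can wait for a new SHELXD search. If more data are needed, he should plan long, gentle sweeps. Multiplicity and I/σ of around 60 sound generous but can fall short, so he should aim several times higher in multiplicity and at least double in I/σ.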